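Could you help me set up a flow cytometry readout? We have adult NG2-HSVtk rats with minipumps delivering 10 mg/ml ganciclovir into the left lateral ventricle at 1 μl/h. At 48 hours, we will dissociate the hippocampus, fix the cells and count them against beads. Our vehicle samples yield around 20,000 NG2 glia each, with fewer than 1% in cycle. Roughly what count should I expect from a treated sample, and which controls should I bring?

What matters most is that your pump never stops. Ganciclovir mainly kills dividing cells, but NG2 glia divide to replace lost neighbors, so each round of death probably draws more survivors into division while drug is still present. This appears fast enough to reach virtually all of them in two days. Do not raise your estimate of survivors to allow for the low resting rate.

Your dose is 10 mg/ml × 1 μl/h × 24 = 240 μg daily. Expect about 15% to remain after one day and under 1% after two. Assuming equal recovery, that means fewer than 20,000 × 0.01 = 200 cells at harvest.

Process the hemispheres separately, since the left should be more depleted. Gate on intact cells positive for both NG2 and Olig2 to exclude debris and pericytes. Check that Olig2-positive, NG2-negative counts have not risen, which would suggest marker loss, and include drug-treated wild types. Expect inflammation and substantial neuronal death too.

Results differ between labs, so confirm the depletion in sections from your own rats first.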